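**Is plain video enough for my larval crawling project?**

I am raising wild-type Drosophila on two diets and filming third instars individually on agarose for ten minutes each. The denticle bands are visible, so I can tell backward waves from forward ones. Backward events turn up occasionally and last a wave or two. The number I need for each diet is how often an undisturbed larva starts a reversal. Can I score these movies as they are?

Yes, score the movies you have and keep the animals undisturbed. Define a reversal beforehand, for example as one or more consecutive head-to-tail waves, and count the onsets with the diet labels hidden. Record how long each larva was clearly visible, and retain animals with no events.

Short, scarce reversals are an obstacle when someone needs the period or intersegmental phase of backward crawling, which calls for at least three successive waves. The remedy there is to leave one filament of dental floss tied around the thorax, so that the larva produces longer backward bouts.

You are asking how often reversals begin naturally, so even a single wave is a complete observation. Constriction would create the events you are counting and make the rate meaningless for your question.

Compare diets using a count model, such as negative binomial regression with log observation time as an offset, and account for shared rearing vials. Report reversals per minute with confidence intervals. If those are too wide, add larvae from more vials under the same conditions.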